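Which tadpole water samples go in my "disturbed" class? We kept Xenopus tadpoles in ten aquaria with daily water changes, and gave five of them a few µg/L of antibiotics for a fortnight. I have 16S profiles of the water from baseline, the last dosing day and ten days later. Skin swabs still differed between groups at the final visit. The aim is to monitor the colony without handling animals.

Call treated water disturbed only on dates when it diverges from that day's controls. Water can lose its shift within a week of washout while skin stays altered, so borrowing the swab result could teach your monitor to flag normal water.

For each date, use training aquaria to check whether treated-to-control Bray–Curtis distances, at equal depth, exceed control-to-control and baseline distances. Support this with PERMANOVA, permuting aquaria. Label control-like dates "no detectable disturbance", drop ambiguous ones and record exposure separately. The timing comes from limited fish evidence, so check it in your tadpoles.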